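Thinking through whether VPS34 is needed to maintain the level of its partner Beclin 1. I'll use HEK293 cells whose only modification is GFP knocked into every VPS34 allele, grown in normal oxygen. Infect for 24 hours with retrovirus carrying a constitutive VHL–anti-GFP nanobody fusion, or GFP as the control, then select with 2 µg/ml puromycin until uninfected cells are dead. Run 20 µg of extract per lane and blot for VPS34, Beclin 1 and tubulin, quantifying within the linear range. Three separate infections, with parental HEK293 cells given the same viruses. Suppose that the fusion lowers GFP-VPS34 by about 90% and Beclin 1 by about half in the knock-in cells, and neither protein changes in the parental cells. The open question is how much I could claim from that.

The nanobody binds GFP, and VHL recruits the Cullin 2 ligase, marking GFP-VPS34 for destruction by the proteasome. Parental cells have the same ligase but no tagged VPS34, so they reveal what the fusion does without its target.

Extra VHL might disturb the handling of HIF1α, but could that halve Beclin 1? In normal oxygen HIF1α is already scarce, and more functional VHL should keep it so. More decisively, any such disturbance would also occur in parental cells given the same virus and selection, and their Beclin 1 is unchanged. It does not explain the result.

With three consistent infections, I could claim that targeted degradation removes about 90% of VPS34 and, as a specific consequence, about half of Beclin 1. That supports a role for VPS34 in maintaining its partner's level. I would word it as Beclin 1 being lost along with VPS34, since the blots measure abundance and do not distinguish instability of unpartnered Beclin 1 from its removal with the targeted complex.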